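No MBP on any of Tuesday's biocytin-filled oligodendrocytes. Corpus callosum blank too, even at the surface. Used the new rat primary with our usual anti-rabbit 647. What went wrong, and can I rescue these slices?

Your anti-rabbit secondary won't recognise the rat primary, which explains the blank callosum. The slices should be fully rescuable.

1. Wash in PBS three times for 15 minutes, then reblock for an hour.
2. Add highly cross-adsorbed anti-rat 647 at 1:500 in blocking buffer with 0.3% Triton, overnight at 4 °C in the dark. If the slices also contain a rabbit primary, choose a different free channel.
3. Wash, remount and check the callosum, which should be bright.

If they're already mounted, soak the coverslips off in PBS first. The streptavidin-labelled fills should survive.

Try your least valuable slice first. If it stays blank, repeat the primary for 48 hours, followed by anti-rat. If staining is only superficial, increase Triton to 0.5 to 1% and lengthen both incubations.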